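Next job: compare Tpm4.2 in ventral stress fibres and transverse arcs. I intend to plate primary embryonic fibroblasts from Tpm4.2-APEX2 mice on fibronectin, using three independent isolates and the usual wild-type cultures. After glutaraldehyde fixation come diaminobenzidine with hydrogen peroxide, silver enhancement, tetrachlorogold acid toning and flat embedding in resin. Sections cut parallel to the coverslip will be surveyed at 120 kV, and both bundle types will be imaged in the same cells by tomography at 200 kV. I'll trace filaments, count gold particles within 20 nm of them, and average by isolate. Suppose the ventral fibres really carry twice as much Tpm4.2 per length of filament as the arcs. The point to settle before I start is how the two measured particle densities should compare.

Let's start with what the chemistry needs. APEX staining was established in fixed cultured mammalian cells, and it relies on reagent access, a locally trapped product and little competing activity. Our thin, glutaraldehyde-fixed fibroblasts fit that description.

Could we get gold without APEX2? Endogenous peroxidase-like activity lies mainly in peroxisomes and mitochondria, and spontaneous silver nucleation has little reason to favour either bundle. Background would have to equal the arcs' specific signal just to reduce 2:1 to 1.5:1. That is unlikely with controlled enhancement, and our wild-type cultures measure it directly.

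We also need particles to stay countable and assignable. Filaments in a bundle can lie within 20 nm of each other, so we assign each particle once, to its nearest filament. Merged particles could compress the ratio, but tropomyosins repeat at roughly 35 nm, and small gold particles should mostly be resolved in tomograms. Both structures are contractile bundles in the same cells, so their labelling efficiencies should be similar.

We should therefore measure about twice the particle density in ventral fibres as in arcs, perhaps slightly less before background subtraction. We can proceed as planned, treating the densities as relative measures.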